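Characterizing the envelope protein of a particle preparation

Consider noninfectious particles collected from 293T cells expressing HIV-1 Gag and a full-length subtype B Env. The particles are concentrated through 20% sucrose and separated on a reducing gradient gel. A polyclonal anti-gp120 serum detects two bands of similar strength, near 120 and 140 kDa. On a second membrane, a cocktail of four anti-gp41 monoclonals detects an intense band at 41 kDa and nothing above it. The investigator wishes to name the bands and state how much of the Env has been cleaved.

The upper band should be treated as probable uncleaved gp160. Intense staining of free gp41 shows that some cleavage occurred, but it does not show that the cocktail can detect precursor, however many antibodies it contains. Despite its name, gp160 can also migrate near 140 kDa. Calling both bands gp120 could here turn roughly half cleavage into apparently complete cleavage.

The principal test uses an antibody to the membrane-proximal external region (MPER) of gp41. Confirm that the strain carries the 2F5 epitope, then probe a parallel membrane with 2F5 at 2 µg/ml. Include Env-free particles and known gp160. Specific staining of the upper band, with none of the lower, supports precursor even when faint. An empty lane is interpretable only if a comparable amount of control gp160 is visible.

Next, compare the polypeptide backbones. Denature and reduce a sample, digest it to completion with PNGase F, and probe with anti-gp120. Glycoforms of gp120 converge near 60 kDa, whereas a mixture with precursor gives products near 60 and 90 kDa. Endo H is unsuitable because both species may finish near 90 kDa.

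Lectin blots at about 2 µg/ml add support. GNA binds mannose and favors the immature glycans of the upper band. AAL binds fucose and often favors the lower band, although it can stain both. A difference in glycans does not establish that the bands share a polypeptide.

Once the bands are assigned, use background-subtracted, unsaturated anti-gp120 intensities:

Cleaved fraction ≈ lower/(lower + upper)

Never use anti-gp41 intensities for this ratio. Transfer, antibody binding and gp120 shedding limit its accuracy, and some pelleted precursor may belong to vesicles.

Report "gp120 and putative uncleaved gp160" before testing, and a mixture of cleaved and uncleaved Env if the tests agree. The cocktail's failure is unexplained and its generality is uncertain, so verify each strain. A weak MPER signal leaves the assignment short of proof.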